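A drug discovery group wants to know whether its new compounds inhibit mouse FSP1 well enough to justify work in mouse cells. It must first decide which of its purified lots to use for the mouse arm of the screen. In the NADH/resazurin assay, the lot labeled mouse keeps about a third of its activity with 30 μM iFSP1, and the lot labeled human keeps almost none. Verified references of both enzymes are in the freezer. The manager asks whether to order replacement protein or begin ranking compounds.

These percentages come from blank-corrected rates divided by solvent rates, so each represents one point on a dose-response curve.

Question 1. Do the readings justify replacing the mouse lot?

Answer. They do not. Although iFSP1 is human-specific in cells, its IC50 in this assay is roughly 13 μM for purified mouse FSP1 and 0.3 μM for human. With a planning slope of 1, the mouse fraction remaining is 1/(1 + 30/13), or about 30%. Demanding resistance would discard good protein. Provisional limits at 30 μM are 15–50% remaining for mouse and at most 10% for human, but these are unvalidated and give only weak evidence of species.

Question 2. How should the lots be qualified for the screen?

Answer. The group should take five steps.

1. Titrate both references over about 0.01–100 μM iFSP1, if soluble, with substrates fixed at the screening concentrations.
2. Fit fraction remaining = 1/[1 + ([I]/IC50)^h], allowing the slope h to vary.
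3. Test the lots near √(IC50 human × IC50 mouse). This is the decisive step. Expect a dose near 2 μM, leaving roughly 85% of mouse and 15% of human activity.
4. Set limits from independent runs with both references on the plate, and check that the ranges do not overlap.
5. Settle ambiguous lots by full titration or intact mass.

The planning values come from one laboratory, so the group's own curves take precedence.

Question 3. How should compounds then be advanced?

Answer. Rank them by IC50 against the qualified mouse lot. Calibrate any "species-independent" control, such as CP1, separately on each enzyme, because its potency can differ severalfold or more and binding affinity cannot substitute for activity. Then confirm promising compounds in mouse cells. As iFSP1 itself shows, inhibiting the purified mouse enzyme does not establish usefulness in rodent cells or animals.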